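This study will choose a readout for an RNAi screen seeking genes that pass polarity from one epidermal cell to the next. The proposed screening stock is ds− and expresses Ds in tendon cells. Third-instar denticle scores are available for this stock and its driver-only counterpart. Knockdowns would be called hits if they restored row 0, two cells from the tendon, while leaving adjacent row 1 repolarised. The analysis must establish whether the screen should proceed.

We will first test whether row 0 reports signalling at all. It can depart from baseline without Ds–Ft bridges, so hits might merely suppress a nonspecific effect.

We will raise background-matched ft− larvae carrying the driver, with and without the same UAS-ds. The primary quantity, scored blind per row, will be the transgene's effect in ds− minus its effect in ft−, each measured against its own driver-only group. This treats nonspecific effects as similar.

Screening will proceed only if confidence intervals across larvae support an extra shift toward the tendon in both rows. An inconclusive result will not exclude weak relay.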